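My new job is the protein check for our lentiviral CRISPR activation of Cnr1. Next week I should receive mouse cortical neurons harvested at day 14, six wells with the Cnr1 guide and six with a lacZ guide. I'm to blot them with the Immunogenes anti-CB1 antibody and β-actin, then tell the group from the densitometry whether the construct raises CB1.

The darkest band could fool me here. I expect no clear change in that one, at 33 kDa, and about a two- to fivefold increase in the fainter one at 45 kDa. Labs don't all agree, so I'll check both in our wells. Twofold dilutions will show me where each is linear. I'll normalize each to β-actin, divide by its own lacZ mean, and give the group two fold changes. If only the upper band rises, I'll confirm with the Cayman antibody, and if neither does, I'll try it before declaring failure.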